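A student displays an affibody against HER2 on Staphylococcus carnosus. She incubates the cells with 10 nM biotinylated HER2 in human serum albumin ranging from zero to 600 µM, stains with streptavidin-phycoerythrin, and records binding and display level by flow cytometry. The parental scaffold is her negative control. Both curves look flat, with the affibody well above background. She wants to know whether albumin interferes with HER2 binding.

**Does her flat curve rule out interference?**

No. Hundreds of micromolar albumin can brighten cells that bind target, so a gain from the assay could cancel a loss from competition. Non-binders stay at background, which is why subtracting the parental scaffold cannot help.

**What should she add?**

She needs an unrelated HER2 binder with no albumin affinity, run alongside the affibody at every albumin concentration. Its curve shows what no competition looks like. Evidence for the rise is limited to one target, so this also tests whether it occurs with hers. She should keep the parental scaffold, add a binder of an irrelevant target, and confirm that the display tag does not bind albumin.

**How should she read the repeat?**

She first checks that the negatives remain flat. For each binder, she subtracts background and divides by display to get S, then calculates R = S(with albumin)/S(without albumin) and Q = R(affibody)/R(reference). Q near one indicates comparable tolerance, while a falling Q suggests competition. This correction is unvalidated, so she should match target occupancy and check a second reference.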